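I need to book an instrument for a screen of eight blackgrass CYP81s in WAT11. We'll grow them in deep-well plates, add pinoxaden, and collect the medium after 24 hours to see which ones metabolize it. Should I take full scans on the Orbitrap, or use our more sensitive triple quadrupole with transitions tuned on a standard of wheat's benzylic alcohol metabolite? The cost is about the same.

The targeted option commits you in advance to where the chemistry will stop. That is risky whenever a reactive product is left for hours in living cells. Reversible steps may shuttle it back and forth, but one irreversible step downstream can empty the pool, and extra sensitivity is little help once it has gone.

In your plates, the alcohol can exchange with its aldehyde, and both can be lost to the carboxylic acid, whatever the yeast's reductases do. The P450 or host dehydrogenases are probably responsible. Your triple quadrupole could report eight negatives while recording nothing about the product actually present.

Book the Orbitrap. For CYP81s given pinoxaden for a day, the best prediction is acid with no detectable alcohol. The evidence is narrow, but it comes from conditions like yours. Extract m/z 347.160 first, followed by 333.181 for the alcohol and 331.165 for the aldehyde. All three values allow for loss of the ester.

The acid signal may be weak, so put empty-vector wells on each plate and collect MS/MS to establish its identity. Include tralkoxydim wells to show that each enzyme works. Even with that control, cultures can overlook a real activity, so reserve a second session to retest the pinoxaden negatives as microsomes.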